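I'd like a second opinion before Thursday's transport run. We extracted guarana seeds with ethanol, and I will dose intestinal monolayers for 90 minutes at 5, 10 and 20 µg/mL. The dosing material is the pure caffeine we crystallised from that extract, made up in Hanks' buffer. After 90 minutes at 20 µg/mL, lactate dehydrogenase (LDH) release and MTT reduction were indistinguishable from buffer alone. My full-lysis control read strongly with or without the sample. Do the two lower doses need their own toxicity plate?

Go ahead with all three doses, without another plate. Your top dose is a reasonable worst case.

I would answer differently if you were adding the whole ethanolic extract to buffer. In such mixtures, hydrophobic components can drop out at high concentrations, and a reassuring LDH value there may sit above a range that makes cells leak. You would then have to test each working dose and check solubility. However, you are using pure caffeine, which dissolves in water at roughly 20 mg/mL, about a thousand times your highest dose. It will stay in solution, so less added means less reaching the cells.

For your records, express leakage as 100 × (caffeine − buffer) / (full lysis − buffer) and note that it meets the usual 10% limit. If the lysis readings with and without caffeine agree, assay suppression is covered too.

On Thursday, keep to 90 minutes, include the same controls, and assay a little buffer from the transport wells for LDH. Repeat the preliminary test if you later lengthen the exposure or raise the dose.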